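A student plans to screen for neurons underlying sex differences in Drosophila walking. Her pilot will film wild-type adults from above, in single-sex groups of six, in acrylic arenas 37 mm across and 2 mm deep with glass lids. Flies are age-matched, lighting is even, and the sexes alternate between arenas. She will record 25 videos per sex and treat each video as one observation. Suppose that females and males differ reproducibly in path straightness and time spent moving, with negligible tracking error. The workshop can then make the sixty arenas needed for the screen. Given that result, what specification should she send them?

The tempting specification is sixty copies of the pilot arena, so I would ask what a reproducible difference there would establish. Age, lighting and arena identity are handled, tracking error is negligible, and using videos as observations avoids counting interacting flies as independent. Single-sex groups exclude male pursuit of females. Other social interactions could contribute, but those are still behavior with a neural basis worth screening.

The remaining step is from different tracks to different neural control of walking, which requires that the chamber treat both sexes alike. Females are larger than males, and 2 mm leaves little headroom for a standing fly with its wings and moving legs. A female may brush the lid, or struggle to turn over between floor and ceiling, where a male moves more freely. Either could change straightness and time spent moving. Alternating arenas would not reveal this because all have the same depth, and more videos would only measure it more precisely. The screen could then recover lines that alter body size or responses to touch.

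Diameter worries me less, since 37 mm is more than ten body lengths for either sex, whereas the depth is comparable to the fly itself. I cannot say that the ceiling would explain the difference, but the risk seems substantial enough that I would not machine it into sixty arenas.

She should specify 37 mm arenas with glass lids and depth set by interchangeable spacers, provisionally 3.5 mm, and request only a few at first. In those she should compare both sexes at 2 and 3.5 mm, with a slippery lid coating at both depths to discourage ceiling walking. If the sex difference persists with headroom, she can order all sixty at 3.5 mm. If it disappears, the pilot probably measured a response to confinement, and the order should wait.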